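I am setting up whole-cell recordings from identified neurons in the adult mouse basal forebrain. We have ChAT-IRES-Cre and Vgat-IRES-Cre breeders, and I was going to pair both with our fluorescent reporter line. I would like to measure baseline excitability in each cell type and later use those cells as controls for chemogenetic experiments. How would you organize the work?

Choose the labeling route separately for each driver, and use adult virus for Vgat. Breeding to a reporter captures a cell's whole history of Cre expression, and a Vgat cross can label anywhere from over half to nearly all of the cholinergic neurons in this area. Adult virus largely spares them. For ChAT, breeding and injection are normally comparable, with roughly nine in ten labeled cells or better being cholinergic.

Then work through the following steps.

1. Decide which cells will be chemogenetic controls. If the receptor will be delivered by virus, label its controls virally too, even in the ChAT line, so that both groups sample the same population.
2. Buy a DIO or FLEX AAV carrying only a fluorophore. Serotype 10, at a few times 10^12 genome copies per ml, is a sensible start.
3. Pick coordinates from an atlas and test them in a pilot surgery.
4. At around eight weeks of age, inject about 30 nl into one hemisphere. Add some mice for histology and some Cre-negative littermates.
5. Leave four weeks for expression. You need only a few correctly identified cells, so incomplete labeling is no obstacle.
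6. Validate the label yourself, because findings are not uniform across labs. For ChAT animals, whether bred or injected, immunostain for ChAT and calculate double-labeled cells over reporter-positive cells in your target nucleus. Look for 95% or better. For Vgat animals, use in situ hybridization for Vgat.
7. Make sure the Cre-negative mice are essentially unlabeled, and lower the titer or switch batches if they are not. Screen every mouse from a cross and discard those with conspicuous off-target expression.
8. When everything passes, make 250 µm coronal slices in cold NMDG solution. Record from fluorescent neurons clear of the needle track, and include biocytin so that you can confirm their identity later.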